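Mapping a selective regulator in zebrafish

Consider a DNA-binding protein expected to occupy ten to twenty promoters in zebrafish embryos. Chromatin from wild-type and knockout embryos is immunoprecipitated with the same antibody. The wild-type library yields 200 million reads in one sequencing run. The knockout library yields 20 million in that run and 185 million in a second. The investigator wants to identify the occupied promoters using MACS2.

Data like these arise when a facility tops up a library that was underrepresented in the first pool. Runs from one library belong together, so depth is judged from their sum.

Depth matters because a ChIP with few sites can lose peaks during MACS2 analysis when it is roughly ten or more times deeper than its control. Random ChIP subsets near the control's depth are then worth calling. Here, however, the knockout totals 205 million reads against 200 million for the ChIP. The libraries are balanced, and subsampling could simply sacrifice sensitivity.

Proceed with the standard analysis. Check the quality of both knockout runs, combine their alignments with `samtools merge`, and handle duplicates after merging. Estimate fragment length by strand cross-correlation, then call the entire wild-type library against the merged knockout at q = 0.05, supplying the zebrafish effective genome size. Examine both tracks at each candidate promoter. A fraction of reads in peaks below 1% is expected with so few targets. Confirm the sites in a separate batch of embryos.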